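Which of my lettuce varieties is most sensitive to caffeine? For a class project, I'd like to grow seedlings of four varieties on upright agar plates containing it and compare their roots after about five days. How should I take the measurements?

Mark the root tips from the start, once a day. Final lengths can hide temporary inhibition: wild-type Arabidopsis on Phytagel recovers from 10 µM rapamycin within two days, leaving almost no difference by day six. Whether lettuce does that with caffeine is something to check.

Divide each variety's daily gain on caffeine by its gain on caffeine-free plates that same day. If the ratios hold level or fall and stay low, compare totals. If they bounce back towards 1, make sure the early effect is strong and repeatable, then try comparing all varieties over the same inhibited days.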